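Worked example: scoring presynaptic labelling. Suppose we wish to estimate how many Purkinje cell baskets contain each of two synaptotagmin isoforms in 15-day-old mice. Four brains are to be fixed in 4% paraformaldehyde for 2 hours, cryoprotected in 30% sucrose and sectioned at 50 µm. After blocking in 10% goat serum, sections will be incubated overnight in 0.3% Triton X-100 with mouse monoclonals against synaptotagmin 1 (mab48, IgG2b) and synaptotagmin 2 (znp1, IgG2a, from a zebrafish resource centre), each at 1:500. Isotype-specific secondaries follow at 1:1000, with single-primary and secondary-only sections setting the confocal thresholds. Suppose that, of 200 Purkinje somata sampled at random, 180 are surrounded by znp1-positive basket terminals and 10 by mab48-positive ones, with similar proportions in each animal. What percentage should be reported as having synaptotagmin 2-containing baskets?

Let's start with what a positive basket means, because the arithmetic is only useful if znp1 is reporting synaptotagmin 2. The antibody comes from a zebrafish collection, so we might wonder whether it recognises the same protein in mouse. It does: its target is synaptotagmin 2, the epitope is conserved, and it is a standard marker for that isoform in mouse brain. Substantial cross-reaction with synaptotagmin 1 is unlikely, and the very different staining patterns of the two antibodies fit with that.

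Next, we have two mouse primaries on mouse tissue. The secondaries could detect the wrong primary or bind endogenous immunoglobulin. However, IgG2a and IgG2b can be distinguished by isotype-specific secondaries, and our single-primary sections test that separation directly. The secondary-only sections reveal endogenous IgG, which would mainly outline vessels. To change our answer, it would have to produce convincing baskets around many somata while staying invisible in those controls, which is implausible.

Then we ask whether we could be missing baskets. Antibody penetration can fall off in the middle of a 50 µm section, but light fixation and an overnight incubation with Triton are reasonable conditions. A quick look at labelling against depth would show whether some of the 20 negative cells are simply buried, or have baskets that are still immature at this age. Either could affect only that remaining tenth. Our denominator is sound because we sampled somata at random, and the four animals agree.

So we divide 180 by 200 and report that 90% of the sampled Purkinje cells have synaptotagmin 2-containing baskets. The corresponding figure for detectable synaptotagmin 1 is 10 out of 200, or 5%. We score the isoforms independently, since one basket may contain both, so the percentages need not add up to 100.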